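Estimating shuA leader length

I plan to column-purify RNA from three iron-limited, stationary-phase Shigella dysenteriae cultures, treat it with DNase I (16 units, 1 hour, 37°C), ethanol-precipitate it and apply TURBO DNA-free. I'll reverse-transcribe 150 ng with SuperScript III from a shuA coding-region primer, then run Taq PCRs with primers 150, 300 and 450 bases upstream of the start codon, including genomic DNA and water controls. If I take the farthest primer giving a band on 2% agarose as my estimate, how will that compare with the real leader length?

My first worry is genomic DNA, which would give bands with every primer, and neither listed control would reveal it in the RNA. But column purification followed by two separate DNase treatments should leave very little, while iron limitation should make shuA message plentiful. False bands are unlikely at ordinary cycle numbers, and a reaction without reverse transcriptase would confirm that cheaply.

Could reverse transcriptase stop early in a structured leader? SuperScript III at 50–55°C normally copies several hundred bases well, and PCR needs only a fraction of the cDNA to be full length, so I doubt I would lose a band that way.

That leaves primer spacing. A primer works only if essentially its whole binding site lies within the transcript, so the farthest positive marks a point the leader reaches, and the next negative bounds it.

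I therefore expect a lower bound, usually short of the real length by somewhere between zero and 150 bases. Bands at 150 and 300 but not 450 would mean a leader of roughly 300–450 bases. If all three amplified, I could only say at least about 450. For the exact start, I would use 5′ RACE.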